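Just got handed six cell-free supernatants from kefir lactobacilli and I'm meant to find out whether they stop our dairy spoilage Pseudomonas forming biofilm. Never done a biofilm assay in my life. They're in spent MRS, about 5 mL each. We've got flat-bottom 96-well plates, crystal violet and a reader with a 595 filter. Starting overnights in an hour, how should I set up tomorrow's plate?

Test each supernatant both as is and neutralised, since acid alone can inhibit Pseudomonas. Today, bring half of each to pH 6.5 with NaOH, then filter-sterilise both halves.

Tomorrow, mix 180 µL of overnight culture diluted 1:100 in TSB with 20 µL supernatant, in triplicate. For controls, replace supernatant with TSB, fresh MRS (your main comparison) and MRS pH-matched with lactic acid. Include cell-free blanks for each condition and fill the edge wells with water.

Incubate without shaking for 24 hours at 25 to 28 °C. Read at 595 first, to spot simple growth inhibition.

Rinse gently three times, stain with 220 µL of 0.1% crystal violet for 15 minutes, rinse and dry. Elute in 220 µL of 30% acetic acid and read again. Set up a 48-hour plate too, in case biofilm is thin.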